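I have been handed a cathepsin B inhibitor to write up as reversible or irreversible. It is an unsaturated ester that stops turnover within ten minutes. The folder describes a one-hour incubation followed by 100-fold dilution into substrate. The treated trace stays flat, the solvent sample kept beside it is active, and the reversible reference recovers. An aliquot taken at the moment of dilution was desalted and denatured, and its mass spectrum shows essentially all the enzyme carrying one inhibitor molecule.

My first question is whether an hour was enough. With esters like this, activity can vanish well before a permanent bond forms. Diluting during that gap releases the inhibitor and makes a slow inactivator seem reversible. Had activity returned, I would have compared 1-hour and 12-hour preincubations, each against a control of the same age.

Here, though, the enzyme was already fully modified when it was diluted. A merely tight complex would have come apart on denaturation, so there is no sizeable pool of enzyme still waiting to react. The spectrum also supports the flat trace, which alone could have reflected very slow release. Some of these esters do finish within an hour, and a longer preincubation would add nothing to this decision.

I will do the ordinary analysis, dividing the treated sample's final slope by the solvent sample's slope and confirming that there is no late upward bend. I will report irreversible inhibition of cathepsin B on the assay timescale after a one-hour preincubation, and attach the spectrum.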